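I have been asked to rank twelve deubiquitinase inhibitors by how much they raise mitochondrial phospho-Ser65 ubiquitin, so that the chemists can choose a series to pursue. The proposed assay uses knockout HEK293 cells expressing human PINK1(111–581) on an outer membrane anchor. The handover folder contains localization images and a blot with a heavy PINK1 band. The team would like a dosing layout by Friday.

My ranking depends on these cells making phospho-ubiquitin, and nothing in the folder shows that they do. Anchored PINK1 can pile up without detectably phosphorylating ubiquitin or Parkin, apparently because it misses the TOM complex. Adding CCCP is unlikely to rescue it, and reports of Parkin recruitment don't settle the matter. I could end up calling twelve compounds inactive for lack of a working kinase.

I'll build the layout around depolarized wild type instead. First I'll qualify the lines at comparable expression: wild type, D384A, the proposed fusion and HSP60–PINK1(111–581). That last construct combines TOM delivery with the complete helix from Ile111 that packs onto the C-terminal extension, so it should respond.

After three hours of vehicle or 10 µM CCCP, I'll check OPA1 cleavage and measure PINK1, phospho-Ser228 and phospho-ubiquitin, normalized to mitochondrial loading and then to treated wild type.

The anchoring evidence is thin and labs disagree, so the proposed line gets a fair test across expression levels. Compounds go only onto cells with signal clearly above D384A.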